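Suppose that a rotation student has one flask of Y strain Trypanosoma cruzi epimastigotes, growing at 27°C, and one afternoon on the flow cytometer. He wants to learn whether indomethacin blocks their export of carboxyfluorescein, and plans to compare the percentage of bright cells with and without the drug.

Why is the usual choice of assaying at growth temperature a poor one? Indomethacin shifts so few of these cells at 27°C that he could miss the transport.

What should he change? He should load and chase at 37°C, where several times as many cells shift.

How should he spend the afternoon? He should give 5 µM carboxyfluorescein diacetate for 30 minutes in glucose-containing RPMI, then dye-free RPMI for 30 minutes, with 600 µM indomethacin in both. Alongside these 37°C tubes, he should run a 27°C set, gating each against its own drug-free control.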